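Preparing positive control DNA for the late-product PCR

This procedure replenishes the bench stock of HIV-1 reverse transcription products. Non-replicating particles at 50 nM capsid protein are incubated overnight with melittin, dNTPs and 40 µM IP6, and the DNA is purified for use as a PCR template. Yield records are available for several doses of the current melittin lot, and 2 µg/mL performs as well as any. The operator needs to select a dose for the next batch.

1. Confirm that only DNA is wanted. Measuring IP6 dependence would require titrating melittin with and without IP6, starting near 10 µg/mL, because limited evidence suggests that doses under about 2.5 µg/mL can conceal that requirement. This stock supports no conclusion about capsids, so yield is the right criterion.
2. Use 2 µg/mL melittin with the usual IP6, because that combination already works with this lot.
3. Incubate for 16 hours at 37°C to let late products accumulate, then purify, quantify and aliquot the DNA so that each PCR receives equal template.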